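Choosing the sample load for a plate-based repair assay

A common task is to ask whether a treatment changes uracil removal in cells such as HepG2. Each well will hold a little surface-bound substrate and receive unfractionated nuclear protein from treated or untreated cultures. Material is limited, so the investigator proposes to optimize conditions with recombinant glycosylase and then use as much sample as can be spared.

Optimizing with recombinant enzyme misses an interference that comes from the sample. Active HepG2 extract obstructs uracil removal from bound DNA, and its already feeble signal drops beyond roughly 0.5 µg per well. Nuclear proteins may occupy the oligonucleotide, or some constituent may inhibit the glycosylase.

Herring sperm DNA at 1 µg/ml restores a proportional response. Other lines and repair enzymes call for their own load series, with and without this competitor, before weak signals are interpreted. Here, include it in all wells from the outset, calibrators too, and compare cultures at equal loads of up to 4 µg.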